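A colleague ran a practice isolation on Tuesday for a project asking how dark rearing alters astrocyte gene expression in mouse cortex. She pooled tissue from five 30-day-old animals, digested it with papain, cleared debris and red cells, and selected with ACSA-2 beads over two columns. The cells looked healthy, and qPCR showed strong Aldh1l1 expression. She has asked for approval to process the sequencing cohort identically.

I would hold off on approval. Strong Aldh1l1 shows that astrocytes are present, but says little about their companions. Such a preparation can be just three-fifths astrocytes, with most of the balance being O4-positive oligodendroglia. Debris clearance leaves those cells intact, and some probably carry the ACSA-2 antigen, so her second column would simply recapture them. Any effect of rearing on them would be credited to astrocytes.

She should split her next suspension and process half as before. The other half should receive Fc block, then anti-O4 beads at the specified dose for 15 minutes in the cold. After washing, she should pass it over an MS column on the magnet, collect the effluent with three 500 µL washes, and begin ACSA-2 labelling on that fraction.

About 85% astrocytes is a reasonable hope, although the evidence is slight. Cell counts and staining for ACSA-2, O4 and viability will show what she gains. If O4-positive cells are already rare, her original protocol stands. Otherwise she should adopt depletion, aim for no more than 5–10% remaining, and verify this in both rearing groups.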